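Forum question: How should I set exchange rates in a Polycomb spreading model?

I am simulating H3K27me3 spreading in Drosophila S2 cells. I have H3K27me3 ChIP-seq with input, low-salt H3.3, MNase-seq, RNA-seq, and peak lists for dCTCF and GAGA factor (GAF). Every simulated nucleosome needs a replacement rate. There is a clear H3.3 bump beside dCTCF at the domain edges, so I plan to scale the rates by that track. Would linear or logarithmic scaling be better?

Best answer: Either would probably send your edge rates in the wrong direction. H3.3 follows turnover across the genome, but at dCTCF-bound boundaries it peaks where metabolic labeling of new histones (CATCH-IT) indicates slower replacement than in adjacent chromatin. Your model would erase methylated nucleosomes fastest at a spot where they probably linger. H3.3 abundance depends on both variant choice and residence time, so stable nucleosomes that favor H3.3 could make your bump, although that explanation is untested.

Get an S2 labeling track and build the rate profile this way.

1. Count input-normalized H3K27me3 in 200 bp bins. Compute T = (L − R)/√min(L, R), where L and R are the left and right mean signals, floored above zero.
2. Find candidates with 4 kb flanks, using a threshold from randomly resampled bins. Place each edge at the bin maximizing |T(4 kb) × T(600 bp)|, since poor alignment smears narrow features.
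3. Point all edges the same way, and verify that expression and active marks are higher on the euchromatic side.
4. Classify edges by the proteins bound within 1 kb, keeping each protein's non-boundary sites for comparison.
5. Plot H3.3, labeling and nucleosome density for each class. Compare the H3.3 summit, usually 200–600 bp into euchromatin, with its flanks. Let labeling decide whether the rate goes up or down. Both signals should rise at GAF sites, your positive control.
6. Use your MNase data to see whether a dip survives accounting for occupancy, because fewer nucleosomes can also mean less label.

If you cannot get labeling data, describe the bump only as H3.3 enrichment, and state that existing labeling evidence favors locally lower turnover at dCTCF boundaries. That evidence comes from averages in one fly cell line and supplies no established effect size. Try a range of reduced rates for the class alongside a flat baseline, and avoid assigning rates to individual edges.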